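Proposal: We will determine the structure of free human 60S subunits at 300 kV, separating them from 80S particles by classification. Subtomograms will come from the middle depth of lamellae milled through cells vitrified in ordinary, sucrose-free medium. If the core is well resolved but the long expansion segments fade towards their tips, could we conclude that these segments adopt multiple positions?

Review: When an average loses only its outermost parts, I ask whether handling could have disturbed them, since protrusions are the first things to touch a foreign surface. Purified 60S subunits can show just this pattern when sucrose is withdrawn, probably through contact with a concentrator membrane or the air–water interface. The damage is easily mistaken for natural motion.

For that to happen, however, the subunits must be taken out of the cell. Yours will be frozen in cytoplasm, having undergone no buffer exchange and met neither surface. The lack of sucrose in the medium is therefore irrelevant.

The usual reading is sound. These segments are covalently continuous with the resolved rRNA, and progressive fading is what variable positions produce on averaging. Describe them as flexible, and model them as far as the density allows.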